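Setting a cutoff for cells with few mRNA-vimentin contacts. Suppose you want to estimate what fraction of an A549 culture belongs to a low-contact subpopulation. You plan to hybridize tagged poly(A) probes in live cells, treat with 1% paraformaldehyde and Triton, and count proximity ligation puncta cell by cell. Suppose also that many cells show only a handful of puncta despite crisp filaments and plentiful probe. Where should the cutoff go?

Fix the preparation before setting a cutoff. Paraformaldehyde at 1% with Triton yields fewer puncta than methanol with acetone, even in microtubule-stabilizing buffer, and low counts can make ordinary cells look like a separate class. Crisp filaments and plentiful probe occur with either treatment. Repeat with 15 minutes of recovery after delivery, 10 minutes of cold methanol and 2 minutes of cold acetone. Confirm that untagged-probe and depolymerized-vimentin controls are almost empty. Define a relatively low-contact group only if it persists in the new distribution of puncta per probe volume.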